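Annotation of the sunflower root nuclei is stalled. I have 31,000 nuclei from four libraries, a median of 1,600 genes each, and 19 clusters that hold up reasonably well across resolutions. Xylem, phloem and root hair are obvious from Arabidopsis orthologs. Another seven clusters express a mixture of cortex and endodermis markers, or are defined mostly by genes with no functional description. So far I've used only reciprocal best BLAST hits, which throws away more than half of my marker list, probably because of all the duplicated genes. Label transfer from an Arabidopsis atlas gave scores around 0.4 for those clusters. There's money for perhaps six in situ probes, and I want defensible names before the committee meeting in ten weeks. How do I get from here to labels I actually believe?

Replace reciprocal best hits with orthogroups, then spend the probes on whatever remains ambiguous. Sunflower's genome duplications make one-to-one matching wasteful, and transfer scores of 0.4 are unsurprising at this evolutionary distance.

1. This week, run OrthoFinder with sunflower, lettuce, tomato and Arabidopsis, or use Ensembl Plants orthologues. Keep one-to-many relationships and inspect each paralogue, since copies can differ in expression. InterProScan will help with undescribed genes.

2. Check that the seven clusters are biological. Look at library contributions, counts, doublet scores and stress genes. Mixed markers with high counts and nothing unique suggest doublets, while low counts suggest ambient RNA.

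3. Subcluster the ground tissue and score whole programmes. Use MYB36, CASPs and SCR for endodermis, suberin genes such as GPAT5 for its later stages, and cell cycle genes for meristem. Mixed clusters may be immature cells, distinct cortical layers or exodermis, which Arabidopsis lacks. Compare with tomato root data, because exodermis shares barrier genes with endodermis. SAMap is worth trying if orthogroups leave the matches unclear.

4. Order probes by week three. Use one as a positive control for a known tissue and five for the unresolved groups, letting related clusters share a probe. Choose abundant, specific transcripts regardless of annotation, and target regions that distinguish paralogues, often the 3' UTR.

5. Start growing and fixing matched roots now. Cut sections at several distances from the tip and stain with berberine and aniline blue for Casparian bands and Fluorol Yellow for suberin. This cheaply shows whether your roots have an exodermis. Hybridise in weeks five to eight, with negative controls, leaving time for one repeat.

If the in situs fail, qPCR on dissected tips, outer tissue and stele gives coarser positional evidence. For the committee, list each cluster's evidence and mark it validated, inferred or unresolved. A label such as "ground tissue, probably immature cortex" is entirely defensible, and you needn't end up with nineteen cell types.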